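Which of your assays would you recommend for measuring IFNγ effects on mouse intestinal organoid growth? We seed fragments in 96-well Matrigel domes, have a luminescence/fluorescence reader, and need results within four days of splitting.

I'd use Promega's CellTiter-Glo 3D, a sensitive ATP assay that works directly in Matrigel. Seed 50 to 100 fragments per 5 to 10 µL dome in white, clear-bottom plates, with five or six replicates. Add IFNγ on day 1, trying 0.1, 1 and 10 ng/mL alongside untreated and cell-free wells. Keep that overnight recovery, since even low doses added right after splitting can kill fragments, which would read as growth inhibition.

On day 4, equilibrate to room temperature, add reagent equal to the medium volume, shake hard for five minutes, and read luminescence 25 minutes later. Photograph the wells first, because ATP alone can't separate slower growth from death.

Resazurin is better if seeding is uneven or you need the organoids afterward. It's less sensitive, but you can read fluorescence before treatment, wash, and normalize each well's final signal to its own baseline.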